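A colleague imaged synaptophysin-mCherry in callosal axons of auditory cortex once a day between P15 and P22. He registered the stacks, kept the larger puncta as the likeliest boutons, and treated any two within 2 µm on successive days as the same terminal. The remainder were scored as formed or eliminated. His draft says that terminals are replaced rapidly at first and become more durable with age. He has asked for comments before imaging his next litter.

Presynaptic puncta in developing axons move, split and merge over minutes, and large ones do so too. A mobile punctum may cover tens of microns in an hour, so this analysis can score a surviving terminal as both eliminated and formed. The size filter leaves that error in place, and a wider radius would confuse neighbors. Because older axons show less travel, the apparent gain in durability is also in doubt.

He should replace the turnover figure with net density change:

1. Identify the same volume by its vessel shadows. Count small and large puncta in 3D with fixed settings, starting with diameters of 0.5–5 µm.
2. Remove sessions with encroaching bone or shifted mean punctum intensity.
3. Compute D = count/volume and 100 × (D₂ − D₁)/D₁, using three-day bins if needed.
4. Plot fields individually before pooling, and account for those from the same mouse. A flat curve can still conceal balanced gains and losses.

In the next litter, he should follow individual puncta in movies:

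1. At each age, record a stack every 30 seconds for up to 30 minutes.
2. Track in 3D, initially treating steps above 0.1 µm/s as movement. Confirm that this exceeds the jitter of stationary puncta.
3. Give the fraction moving in a fixed window for each size class, setting the boundary with a Gaussian mixture fitted to the diameters.
4. For movers, give speed, plus path length and net displacement each divided by movie duration.
5. Express splits and merges separately as 100 × events/(puncta × minutes).

The evidence for this concern is limited to one projection in anesthetized mice. Most puncta stay still during a movie, hourly travel is extrapolated, and the daily overcount is unmeasured. His movies will show how often puncta leave his 2 µm radius. Without a postsynaptic marker, he should avoid calling the moving puncta synapses.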